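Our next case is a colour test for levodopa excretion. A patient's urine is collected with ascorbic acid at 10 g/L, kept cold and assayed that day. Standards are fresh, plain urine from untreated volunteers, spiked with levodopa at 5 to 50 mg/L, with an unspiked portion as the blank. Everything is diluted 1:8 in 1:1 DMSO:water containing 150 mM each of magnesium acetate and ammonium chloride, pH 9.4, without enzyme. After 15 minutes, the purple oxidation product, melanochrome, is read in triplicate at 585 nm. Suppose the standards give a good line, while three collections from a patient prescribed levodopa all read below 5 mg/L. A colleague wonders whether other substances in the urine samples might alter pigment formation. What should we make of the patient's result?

The colour depends on oxidation. At pH 9.4, dissolved oxygen converts levodopa to its quinone, which cyclises and reacts further to give melanochrome. Anything that reduces the quinone or uses up the oxygen will hold back the pigment, so we need to ask whether samples and standards differ in their reducing agents.

Ordinary constituents such as urate occur in both, and making the standards in urine roughly allows for them. The preservative, however, is only in the patient's collections. Ascorbic acid at 10 g/L is about 57 mM, or 7 mM after dilution. Levodopa at 50 mg/L is about 0.25 mM, or 0.03 mM after dilution. Even at the top of our range, we have a more than 200-fold excess of a reagent that turns the quinone straight back into levodopa. Air is unlikely to clear that much ascorbate in 15 minutes, so we expect little or no purple even if plenty of drug is present.

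We therefore cannot report the levodopa as below 5 mg/L, or infer missed doses or poor absorption. The good line comes from standards without the preservative, and the three collections agree because they all contain it. We can confirm this by spiking the patient's urine with 25 mg/L levodopa, expecting very poor recovery. For a real value, we should assay fresh urine collected without ascorbate, again checking recovery, or measure the preserved samples by HPLC.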